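Dear student,

A hairpin RNA is meant to keep a chosen gene turned down throughout a fermentation. In the microbe Schizochytrium, its grip loosens over several days, possibly for want of an enzyme that reinforces silencing. The construct is still there, but the first day's measurement overstates what it is doing.

Cell biologists meet something similar when they use markers of sudden stress to study mild, chronic stress. The markers can look normal, perhaps damped by feedback, although a finer assay shows that the pathway is active. Whatever the mechanisms, a readout's size may depend on the history of exposure. Now consider your proposal.

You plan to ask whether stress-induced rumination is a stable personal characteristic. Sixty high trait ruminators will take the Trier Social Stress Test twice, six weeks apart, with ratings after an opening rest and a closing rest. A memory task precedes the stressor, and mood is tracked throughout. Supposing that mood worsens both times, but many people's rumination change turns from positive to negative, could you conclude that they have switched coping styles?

Your second visit is like the ageing culture: the treatment is present, but its effect cannot be assumed. Reliable increases over an early baseline can dwindle from roughly 40% to a few percent, possibly through lost novelty, while negative affect and heart rate still rise. You could mistake an effect of retesting for personal change.

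As with the cell markers, a quiet readout may also conceal activity, though your remedy lies in timing. About a third may finish reliably below baseline, but scores can decline before the stressor starts. That dip is unconfirmed for second visits alone, so measure it. Keep your resting ratings, add one immediately before the stressor, and calculate reliable change from both baselines at each visit before writing that anyone's response reversed.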